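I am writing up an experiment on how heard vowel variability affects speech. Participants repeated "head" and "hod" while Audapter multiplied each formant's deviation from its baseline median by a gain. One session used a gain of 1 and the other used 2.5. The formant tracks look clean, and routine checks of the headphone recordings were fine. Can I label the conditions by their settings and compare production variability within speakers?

The usual approach labels conditions by their programmed gain, which can mislead when the aim is to shrink variability. The intended deviation is then so small that shifting errors can dominate it, and a gain of 0 may leave around half the original.

Your gain of 2.5 enlarges deviations, so there is no tiny remainder for those errors to swamp, and delivery should be close to the setting. Go ahead with your labels. Calculate each speaker's mean produced distance from the vowel median in each session, and run the paired comparison.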